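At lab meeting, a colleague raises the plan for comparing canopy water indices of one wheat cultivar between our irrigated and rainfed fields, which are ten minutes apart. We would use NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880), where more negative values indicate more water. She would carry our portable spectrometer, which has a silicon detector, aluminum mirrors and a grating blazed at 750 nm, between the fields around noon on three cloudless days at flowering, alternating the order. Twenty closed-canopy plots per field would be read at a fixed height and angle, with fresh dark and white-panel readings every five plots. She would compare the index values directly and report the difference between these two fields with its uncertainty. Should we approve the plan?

The comparison would fail if something other than the canopy shifted reflectance at 970 nm relative to 880 nm, and did so differently in the two fields.

The optics are the first candidate. Aluminum mirrors have a known reflectance dip in the 800s, the grating loses efficiency beyond its blaze, and silicon is much less sensitive at 970 nm. However, these fixed responses affect canopy and white panel alike, so they divide out. Second-order blue light could also reach these bands, but field spectrometers normally filter it, and nothing stated suggests that this one is an exception.

Temperature deserves a closer look, because silicon's response near its band edge rises as it warms. An instrument heating up in the rainfed field could therefore distort the very band that measures water. Yet only drift since the last reference matters, and fresh dark and white readings every five plots limit that interval to minutes. Alternating the order further separates warm-up from field identity. A meaningful bias seems unlikely.

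Atmospheric water vapor absorbs around 940 nm, with a wing reaching 970 nm, and the irrigated field may have moister air. Nearly all that absorption occurs along the incoming solar path, which the local panel shares. The short path from canopy to sensor adds very little, and ten minutes of travel near a cloudless noon barely changes the illumination.

Wet soil could imitate wetter plants, but the canopies are closed. Cultivar, growth stage and viewing geometry are also matched. Irrigation may produce more leaf area, although the water in those extra leaves is properly part of what a canopy water index measures.

Finally, one field per regime could not establish a general irrigation effect. She proposes only to report the difference between these two fields, and twenty plots in each, read on three days, can support that estimate and its uncertainty.

None of these objections holds up against the protocol as described. The plan can be approved as written, with good confidence.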